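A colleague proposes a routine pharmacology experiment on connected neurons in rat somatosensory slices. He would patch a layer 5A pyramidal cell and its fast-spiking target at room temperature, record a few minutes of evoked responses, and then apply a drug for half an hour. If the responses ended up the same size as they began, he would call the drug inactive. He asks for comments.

An unchanged response could conceal roughly 50% inhibition. At this rat connection, untreated responses nearly double over 20–30 minutes because the recorded pyramidal cell releases more transmitter.

He should first follow about five untreated pairs for 50 minutes from presynaptic break-in. If they grow, he should stimulate for 30 minutes in each experiment, confirm that a further 50–100 sweeps are flat, and only then apply the drug. The synapse has changed by then, so the first ten minutes need separate reporting. Adopt that schedule, with controls matched for recording time and stimulation.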